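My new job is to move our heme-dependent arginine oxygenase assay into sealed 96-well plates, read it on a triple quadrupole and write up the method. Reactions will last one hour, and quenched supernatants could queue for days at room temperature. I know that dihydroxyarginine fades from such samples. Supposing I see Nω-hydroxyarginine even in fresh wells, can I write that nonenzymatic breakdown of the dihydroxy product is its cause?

I can call that the leading explanation, though slow, direct Nω hydroxylation could also supply the peak. What I can state outright is that Nδ,Nω-dihydroxyarginine disappears from these supernatants within a week at room temperature while the pooled monohydroxy signal goes up. Plates left queuing will understate double hydroxylation just as tubes would.

Rereading an old plate will not settle my sentence, because growth over days says little about a one-hour reaction. Substrate-only wells will not help either, having no dihydroxy product to lose.

I need to dispense protein-free supernatant and internal standard into separately sealed wells, then read replicates immediately, at one hour and at one week. Each isomer needs its own transition, verified with a synthetic standard, since the two coelute. If the first hour's Nω gain is enough to explain the fresh level while dihydroxyarginine drops, I will write “most likely formed by breakdown.” If it falls short, I will examine early reaction times for direct formation.

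For now, my draft will describe the instability and leave the Nω isomer's origin unassigned.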